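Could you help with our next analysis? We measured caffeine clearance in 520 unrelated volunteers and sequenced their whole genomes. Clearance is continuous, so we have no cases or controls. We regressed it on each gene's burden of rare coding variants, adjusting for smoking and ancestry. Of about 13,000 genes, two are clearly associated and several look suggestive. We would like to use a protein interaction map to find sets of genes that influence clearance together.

Your design still produces an underpowered ranking of genes, and HotNet2 can extract connected groups from it. The crucial choice is which genes receive a starting score, called heat. Too little heat spreads to rescue omitted genes, while null genes that you include are the main source of false findings.

1. Order all m p-values from smallest to largest. For rank i, calculate q(i) as the smallest value of m × p(j)/j at any rank j ≥ i.
2. Restrict the table to genes on your map, and select those with q < 0.5.
3. Count them. If there are fewer than 20, select the 20 mapped genes with the smallest p-values instead. You will probably need this step, and it is no reason to abandon the analysis.
4. Set heat to −log p for the selection and to zero elsewhere.
5. Run HotNet2 and present all four values of its edge threshold, δ, noting which genes recur. There is no accepted way to choose one.
6. Review each member's own association evidence, and list strong unconnected genes separately, since the algorithm misses them.

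Resist tightening the cutoff to 0.05. You would find little beyond your two hits, and the software may refuse fewer than 20 genes. A generous top 50 or 100 is also risky, because false members can then outnumber true ones. Cutting where the local false discovery rate curve bends can land far too high or too low.

This rule rests on case-control simulations with closely connected causal genes, so 20 is not a proven optimum. A highly polygenic trait may need more, and unconnected causal genes will gain little. To see what chance produces, shuffle covariate-adjusted clearance among volunteers many times and repeat everything, including gene selection.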